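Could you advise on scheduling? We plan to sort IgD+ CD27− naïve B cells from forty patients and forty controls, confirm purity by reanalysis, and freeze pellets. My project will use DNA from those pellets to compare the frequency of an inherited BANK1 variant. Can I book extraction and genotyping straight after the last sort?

You are comparing groups through a marker-defined fraction, so hidden passengers could be unequally represented. To bias a result, though, they must differ from the intended cells in whatever is measured.

For expression, they do. This gate can carry about 30% non-naïve cells (including memory cells) in computational CITE-seq analysis, varying with disease, although actual sorts look much cleaner for unexplained reasons. With findings mixed across labs, an expression project should check receptor mutations, since reanalysis cannot confirm identity. Only proven contamination would warrant CD20, CD21 and CD24 gates, which lose cells, have purely computational support and leave confounding behind.

Your readout is inherited, and a person's naïve and memory cells carry the same BANK1 alleles. Any mixture gives the same genotype. Keep the standard sort, and book extraction and genotyping as soon as the pellets are ready.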